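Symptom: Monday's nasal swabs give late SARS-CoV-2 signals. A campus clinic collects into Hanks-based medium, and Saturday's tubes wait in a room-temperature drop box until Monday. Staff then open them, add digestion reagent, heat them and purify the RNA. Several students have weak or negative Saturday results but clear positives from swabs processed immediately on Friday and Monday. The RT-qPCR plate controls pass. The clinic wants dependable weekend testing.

Reporting low viral loads could mistake RNA decay for biology. Nasal RNases work all weekend, and Monday's digestion comes too late.

Stock the clinic with tubes containing 1 mL of 0.4 mg/mL proteinase K in nuclease-free water, and swab directly into those. The enzyme needs no buffer or refrigerator if batches are replaced fortnightly. Within three days, give the still-capped tubes half an hour each at 37°C and 75°C before purification. Keep infectious-sample precautions until inactivation is verified. Stability is only lightly documented, so confirm the fix using paired patient swabs.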